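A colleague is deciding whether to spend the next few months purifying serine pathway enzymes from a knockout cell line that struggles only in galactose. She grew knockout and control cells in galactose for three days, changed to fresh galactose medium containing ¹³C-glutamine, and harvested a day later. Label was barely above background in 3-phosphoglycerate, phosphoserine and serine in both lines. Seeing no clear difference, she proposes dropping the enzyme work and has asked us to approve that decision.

The telling detail is that 3-phosphoglycerate (3-PG) hardly labeled even in the control. When the precursor carries almost no label, working and blocked pathways both yield almost unlabeled serine. These data cannot justify dropping the enzyme work. Longer incubation is unlikely to help much, since little glutamine carbon reaches 3-PG, and labeled galactose enters glycolysis slowly.

She should repeat the comparison with a short glucose pulse. Although prolonged glucose feeding removes the phenotype, a block that developed over days can persist through minutes of exposure.

1. Grow both lines in unlabeled galactose for about 72 hours, seeding the knockout more densely so that harvest counts match.
2. Find the lowest dose of [U-¹³C₆]glucose that labels 3-PG well in a pilot.
3. Deliver it as a small, concentrated addition to the medium already on the cells. Washing or refeeding would disturb the state being tested.
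4. Quench at least three wells per line at 10 minutes, and another set at 30 minutes.
5. Analyze 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. After natural-abundance correction, calculate M+3/(M+0 + M+1 + M+2 + M+3) for each compound.
7. Verify that 3-PG labeling is substantial and comparable. If it differs, divide each product's fraction by the 3-PG fraction as a rough adjustment. Rely on 10 minutes if phosphoserine plateaus, or 30 if medium serine dilutes the signal.
8. Quantify the same pools in wells that received no glucose.

Reduced product labeling from equally labeled 3-PG would justify enzyme assays, especially if unpulsed knockouts accumulate 3-PG and lack phosphoserine and serine. Normal labeling and normal pools would favor moving on. Normal labeling with abnormal pools leaves the question open, because glucose might reverse the defect quickly. Support for this method is still narrow, and it reports how added glucose is routed rather than absolute flux on galactose.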